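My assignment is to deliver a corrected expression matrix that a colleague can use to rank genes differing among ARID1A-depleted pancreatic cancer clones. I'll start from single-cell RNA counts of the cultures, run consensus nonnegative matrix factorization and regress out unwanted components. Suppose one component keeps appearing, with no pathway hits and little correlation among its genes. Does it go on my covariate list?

Ordinarily I'd regress it out as residual, but that risks erasing the differences my colleague wants. In these cells, such a factor captures real variation and tracks clonal ATAC entropy, without establishing a shared state.

I'll permute each gene separately across cells, refit 30 times and compare how alike each factor's highest-usage cells are. I expect mine to fall below the permuted factors. An artifact might do that too, so I'll also seek it in an independent dataset. The component stays off my covariate list, and my colleague gets its usage as an extra column.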